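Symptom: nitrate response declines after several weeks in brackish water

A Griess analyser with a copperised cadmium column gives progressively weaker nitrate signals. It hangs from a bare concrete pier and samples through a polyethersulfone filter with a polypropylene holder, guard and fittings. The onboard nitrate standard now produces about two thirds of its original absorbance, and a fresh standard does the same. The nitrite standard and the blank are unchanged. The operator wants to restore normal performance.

The likely cause is a worn reduction column. Low readings in brackish water can also arise when a copper inlet sheds metal into the sample, where Cu(I) is thought to destroy the dye intermediate. This inlet is entirely plastic, so that source is absent. The column's own copper should remain metallic because cadmium corrodes preferentially. Proceed with ordinary column servicing.

1. Run nitrate and nitrite standards of equal molar concentration through the column and subtract the blank from each.
2. Calculate percentage reduction efficiency as 100 × nitrate response/nitrite response.
3. If it falls below your procedure's limit, commonly about 90%, check for trapped air and confirm the buffer's pH and delivery.
4. Recondition or replace the column according to the manufacturer's instructions, treating spent cadmium as hazardous waste.
5. Confirm that efficiency has recovered, recalibrate and resume the usual bottle comparisons.

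The steady nitrite response indicates that the colour reagent and detector are working. Use the standard history to identify and flag the affected dates. The inlet needs only its scheduled filter change.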